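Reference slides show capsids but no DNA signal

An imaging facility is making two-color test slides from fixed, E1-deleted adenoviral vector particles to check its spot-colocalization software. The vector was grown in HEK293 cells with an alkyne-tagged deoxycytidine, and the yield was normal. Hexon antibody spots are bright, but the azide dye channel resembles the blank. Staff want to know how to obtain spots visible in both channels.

The likely cause is missing label. Ethynyl-deoxycytidine (EdC) does not usefully mark adenoviral genomes in HEK293 cells, so neither fresh copper nor capsid heating will recover this batch.

Remake it with 50 µM 5-vinyl-2′-deoxyuridine, present between 4 hours after infection and harvest. Fix and quench particles on polylysine glass, and stain hexon in far-red. Then apply fresh acridine orange–6-methyl-tetrazine at 50 µM in PBS for 4 hours at 37°C. Avoid conventional tetrazines, which lack its intercalation-driven speed. Measure the double-positive fraction against identically stained unlabeled particles, since some capsids may remain dark.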